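Coral eggs held in sperm-permeable containers on a reef can be fertilised by their own parent. Sealed controls may miss this, possibly because selfing starts late or varies between colonies. A low fertilisation rate credited to neighbours can therefore be entirely selfing.

In hydroponics, manganese that leaves the solution is often booked as plant uptake. Yet about half the supply can go missing without entering the plants, possibly through precipitation or microbial oxidation. Both calculations assign to one process a total that several can feed.

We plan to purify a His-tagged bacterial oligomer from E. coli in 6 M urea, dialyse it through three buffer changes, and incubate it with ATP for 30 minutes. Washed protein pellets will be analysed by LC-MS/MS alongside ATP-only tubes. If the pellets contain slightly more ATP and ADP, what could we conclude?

A small excess is being interpreted against a control that lacks one possible source. Anything from that source remains after subtraction and passes for the effect.

| Total | Credited to | Other contributor |
|---|---|---|
| Fertilised eggs | Neighbours | Selfing |
| Manganese lost | Plants | Unexplained loss |
| Pellet nucleotide | Binding and hydrolysis | Nucleotide already on the protein |

We could not yet claim either activity, since an inert protein might give this result. Even after urea and thorough dialysis, a protein can retain ATP and ADP, probably from its host. Only traces in one protein are documented, so each preparation needs measuring.

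Process the same batch without ATP, plus buffer alone. Subtract the matching blanks, express nucleotide per recovered monomer, and report total, baseline and net gain. For hydrolysis, follow ADP over time in unseparated aliquots, subtracting the rates for ATP alone and protein alone.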